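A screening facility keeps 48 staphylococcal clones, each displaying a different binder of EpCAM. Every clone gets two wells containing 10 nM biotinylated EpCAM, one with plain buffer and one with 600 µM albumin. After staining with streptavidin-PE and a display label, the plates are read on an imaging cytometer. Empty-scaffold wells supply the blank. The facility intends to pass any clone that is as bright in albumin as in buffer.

**Question 1. Could a clone that albumin partly blocks still pass?**

Yes. Albumin this concentrated can increase the signal from target-binding cells, and that gain can cancel a competitive loss. Empty-scaffold cells capture no target and show no gain, so blanking leaves it in place. Reading the same stained cells with a camera offers no protection.

**Question 2. What should be added to the plates?**

Above all, add an unrelated EpCAM binder that has no affinity for albumin, in every condition. Its response shows what an unblocked clone looks like. Include intermediate albumin levels, such as 150 and 300 µM, and make sure the display tag ignores albumin. The effect is only thinly documented, so these wells also establish its size on this instrument.

**Question 3. How should clones be scored?**

Divide blank-subtracted PE by display level, and take each clone's albumin-to-buffer ratio. Divide that by the added binder's ratio. Scores near one indicate comparable tolerance, while clearly lower scores suggest competition. This unvalidated score presumes an equal proportional gain, so use similar target occupancies and confirm it against a second such binder.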